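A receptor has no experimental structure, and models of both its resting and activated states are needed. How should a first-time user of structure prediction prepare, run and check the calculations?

I would use ColabFold with templates chosen separately for each state, because default predictions tend to favor one conformation. I am assuming this is a GPCR, in which case check GPCRdb first, since it may already have both models. For other receptors, the same approach applies with different partners and landmarks.

Take the canonical UniProt sequence, remove any signal peptide and trim long disordered tails, keeping a record of the numbering. For a GPCR, cut just after helix 8 before predicting, and check that this helix still folds. AlphaFold 3 can place even a low-confidence C-terminal tail in the empty G protein cavity, which may make a resting receptor look open, and deleting the tail afterward leaves the helices biased. Find the closest relatives with good structures, ideally antagonist-bound for the resting state and bound to both agonist and G protein for the activated state. Delete fusion proteins and other chains from those files.

Run each state with its own custom templates, starting with four seeds and three recycles. Reduce the alignment depth to about 32:64 using the max_msa setting, because a deep alignment can override the template. If both runs give the same state, go shallower, and if the fold deteriorates, go deeper. Only two of the five monomer networks, models 1 and 2, use templates, so concentrate on those.

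For the activated state, an easier alternative is to submit the receptor with its G protein heterotrimer to the AlphaFold server. If either state remains elusive, use SWISS-MODEL with a template in that state, preferably above 35% identity.

Look for pLDDT above about 80 in the helices and low predicted aligned error between them, remembering that confidence does not identify the state. For that, superimpose the models on your reference structures in ChimeraX. In class A receptors, activation moves the cytoplasmic end of TM6 outward by roughly 6 to 14 Å and rearranges the DRY, NPxxY and PIF motifs. Check the conserved disulfide, relax the best models and run MolProbity to catch clashes.

Before trusting the results, practice on a relative solved in both states, leaving its own structures out of the templates. Keep several models per state and save all the settings and seeds.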